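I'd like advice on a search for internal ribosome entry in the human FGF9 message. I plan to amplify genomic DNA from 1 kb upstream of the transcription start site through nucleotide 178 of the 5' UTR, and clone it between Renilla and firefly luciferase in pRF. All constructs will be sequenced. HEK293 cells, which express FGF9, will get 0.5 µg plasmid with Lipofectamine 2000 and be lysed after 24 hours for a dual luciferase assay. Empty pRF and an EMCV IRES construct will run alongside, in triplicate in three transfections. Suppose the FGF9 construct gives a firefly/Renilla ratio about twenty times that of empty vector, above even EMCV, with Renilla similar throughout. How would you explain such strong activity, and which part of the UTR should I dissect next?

Let's draw the insert first. It contains 178 nucleotides of UTR plus the kilobase upstream of the transcription start site, which is where we expect the FGF9 promoter. We have therefore placed a promoter and its start site directly before firefly, in cells that express FGF9.

That should produce a separate, capped firefly mRNA, translated by ordinary scanning. Because this is efficient, even a modest amount could give twenty times the low empty-vector background and beat EMCV. Steady Renilla doesn't help us, since the bicistronic transcript is still made, and sequencing only confirms the DNA. Splicing into the insert could also yield a firefly message, but similar Renilla argues somewhat against extensive splicing, and the promoter is the simpler explanation.

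So we should read this activity as most likely FGF9 promoter activity, and hold off dissecting the UTR. We can remove the SV40 promoter from the construct, and I expect Renilla to collapse while much of the firefly persists. Then 5' RACE should find firefly transcripts beginning near the FGF9 start site. To test internal entry, we reclone only nucleotides 1–178, repeat the promoterless control, and transfect capped, polyadenylated bicistronic RNA alongside empty and EMCV controls. Only activity surviving those tests is worth mapping.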